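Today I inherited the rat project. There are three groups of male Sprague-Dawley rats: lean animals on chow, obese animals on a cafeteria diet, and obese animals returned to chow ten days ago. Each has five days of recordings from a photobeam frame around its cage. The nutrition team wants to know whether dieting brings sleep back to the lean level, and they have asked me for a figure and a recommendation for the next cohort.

My first impulse is to call every gap of 40 seconds or more sleep. But that rule belongs to lean mice, and in diet-induced obese mice it can wipe out an excess of an hour or two a day that EEG would show. Cutoffs of 20, 30 and 50 seconds fail as well, so a sensitivity analysis wouldn't comfort me. I don't know that rats behave the same way, since the evidence is from males of one mouse strain. Still, three equal bars could look like recovery when the frames had merely missed the difference.

The dieting group adds another worry. A diet change can move sleep without moving activity to match, so normal movement would not demonstrate normal sleep.

Here is what I will do, with the first two items taking priority.

1. I will total the counts for each rat by light phase and in two-hour bins. The figure will say locomotor activity, and its caption will say that these data cannot show whether sleep recovered.
2. I will request EEG/EMG for all three groups next time. Telemetry plus video tracking would give me both sleep and movement, though I won't score sleep from video without validating it.
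3. I will provide bedding and nesting material and check weight curves, because recording conditions can disrupt the weight gain we depend on.
4. I will keep the frames running during EEG to see whether they work in rats. Each animal's bias is beam-scored sleep minus EEG sleep, calculated for each phase. Subtracting the lean mean bias from each other group's mean bias gives that comparison's error, which must be much smaller than the effect we want to detect. Any cutoff I tune gets tested on fresh rats.
5. I will regress sleep and activity separately on current weight and percentage weight change together, since being heavy and losing weight may act differently.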